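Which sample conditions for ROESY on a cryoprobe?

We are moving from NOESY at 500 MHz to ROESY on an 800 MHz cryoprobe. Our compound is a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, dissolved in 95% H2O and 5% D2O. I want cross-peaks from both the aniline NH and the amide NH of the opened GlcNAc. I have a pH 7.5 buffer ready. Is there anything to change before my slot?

Make pH 9.4 your first candidate, and screen 1D spectra from pH 6 to about 10 at your ROESY temperature, stepping finely above 8.5. Exchange erases ROESY peaks too. The aniline NH probably keeps exchanging through protonation in mild base, while this amide survives higher pH than generic rates predict. Because 9.4 rests on one compound, acquire wherever your weaker NH looks best. Then compare proton and carbon shifts there with those at pH 6. Agreement supports using the structure near neutrality, whereas substantial changes mean it may describe only the alkaline form.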